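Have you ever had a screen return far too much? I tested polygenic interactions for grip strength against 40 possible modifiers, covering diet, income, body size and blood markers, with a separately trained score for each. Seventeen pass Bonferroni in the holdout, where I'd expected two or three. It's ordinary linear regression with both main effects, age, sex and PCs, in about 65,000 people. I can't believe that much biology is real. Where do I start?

Start by refitting all 40 with HC3 robust standard errors. My best bet is heteroscedasticity: grip strength varies more in men and larger people, and ordinary standard errors can be too small for product terms. Scores trained on interactions can also pick up variance effects, so a holdout doesn't protect you.

Next, suspect a misspecified mean. Add splines for age and the modifier, an age-by-sex term, and interactions of the covariates with both score and modifier. Sex matters most, since it strongly predicts grip and many of your modifiers. Repeat within each sex and on log grip. Hits that vanish on the log scale may just reflect proportional effects.

For heritable modifiers like body size and blood markers, check direction. If grip alters genetic effects on the modifier, your product contains grip itself, a bias that survives HC3 and replication. Where the modifier's additive polygenic score predicts it well, put that score in the product instead, keeping the measured modifier as a main effect. Then swap the traits, retrain and retest, correcting for both directions. This costs power, so hits that vanish are unresolved.

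Then check whether the survivors are one finding counted repeatedly. Correlate their product terms and fit them jointly, as body size could be driving many of them. Also confirm that no holdout participants or their relatives entered the scans or threshold tuning, and retrain if they did.

If the count still looks high, simulate a few hundred outcomes from each fitted model without the interaction, randomly flipping the sign of each person's residual, and retest. This preserves unequal variance, which simple permutation destroys. About 5% should reach p < 0.05. If many more do, calibrate against that null with more replicates, and take the remaining hits to another cohort.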